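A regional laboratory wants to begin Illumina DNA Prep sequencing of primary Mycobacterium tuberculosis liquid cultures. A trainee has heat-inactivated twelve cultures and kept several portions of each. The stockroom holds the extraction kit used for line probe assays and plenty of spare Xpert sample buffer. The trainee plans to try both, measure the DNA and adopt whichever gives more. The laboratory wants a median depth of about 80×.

**Question 1. The line probe kit is GenoLyse, which is alkaline. Does that rule it out?**

It does not. Tagmentation requires double-stranded DNA and alkali denatures DNA, so failure seems inevitable. In practice, precipitated and bead-cleaned GenoLyse extracts can sequence about as well as CTAB extracts. Enough usable DNA evidently survives or re-forms, although the mechanism is unknown.

**Question 2. How should the trainee prepare the DNA?**

1. Wash the inactivated cells with saline and treat them with DNase to reduce foreign DNA.
2. Follow the GenoLyse instructions, lengthening the 95°C step to ten minutes.
3. Centrifuge at 21,000 × g for ten minutes.
4. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
5. Leave at −20°C for one hour, then centrifuge for ten minutes at 4°C.
6. Wash the pellet in 70% ethanol, dry it and dissolve it in 20 µL of water.
7. Purify with 20 µL of AMPure XP beads and begin library preparation.

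**Question 3. Why is choosing by yield a mistake, and what should replace it?**

Yield could favour the wrong reagent. Xpert buffer extracts can read high and still fail library preparation, and CTAB purification should not be counted on to rescue them. Purity ratios also mislead, because extracts with poor A260/230 often sequence well after bead clean-up.

The trainee should drop the Xpert buffer and screen extracts by amplifying a mycobacterial target of roughly 600 bp. A failed PCR warns of an incompatible preparation, but a band does not guarantee a library. The decision rests on library concentration, fragment size, mapping and depth. At around 22× per million 150-base reads, four million reads per culture is a sensible start. Failure rates are not established, so the pilot should test cultures individually and include those with little DNA.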